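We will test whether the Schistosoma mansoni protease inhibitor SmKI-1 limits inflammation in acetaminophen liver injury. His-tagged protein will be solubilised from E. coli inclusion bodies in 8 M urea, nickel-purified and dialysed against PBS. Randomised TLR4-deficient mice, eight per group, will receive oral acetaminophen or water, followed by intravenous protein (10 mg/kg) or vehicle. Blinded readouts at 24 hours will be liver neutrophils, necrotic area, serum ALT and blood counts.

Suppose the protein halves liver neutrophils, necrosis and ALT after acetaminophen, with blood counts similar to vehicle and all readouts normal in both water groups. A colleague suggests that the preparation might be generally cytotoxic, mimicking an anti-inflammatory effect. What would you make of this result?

Liver neutrophil counts reflect both the supply of cells and their recruitment, while ALT and necrotic area reflect hepatocyte death. A cytotoxic preparation could lower the first by killing neutrophils, but depletion sufficient to halve infiltration should show in blood counts, which match vehicle. General toxicity should also raise ALT and necrosis. Instead, both fall after acetaminophen and stay normal in protein-treated mice given water. If the preparation were merely toxic, the expected picture would be equal or worse injury, or fewer circulating cells.

Endotoxin carried over from E. coli could also alter inflammation independently of SmKI-1. It would need to act strongly without its main receptor in these TLR4-deficient mice, which is unlikely. Other bacterial contaminants are not strictly excluded, but nothing here points to them.

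The result therefore supports real protection against acetaminophen injury with reduced neutrophil accumulation, and general cytotoxicity is a poor explanation. It does not establish whether fewer neutrophils cause the reduced necrosis or follow from it, nor whether protease inhibition is responsible. An identically prepared, inactive reactive-site mutant would address the latter question.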